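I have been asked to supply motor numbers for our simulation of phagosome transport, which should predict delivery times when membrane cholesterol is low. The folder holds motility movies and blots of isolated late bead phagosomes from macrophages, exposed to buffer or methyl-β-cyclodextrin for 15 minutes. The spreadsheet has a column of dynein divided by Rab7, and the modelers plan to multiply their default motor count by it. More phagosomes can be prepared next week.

The model needs dynein per phagosome, and that column only tracks it if Rab7 stays put. After this treatment I should expect about half the Rab7 and flotillin to be gone, with dynein still attached but less clustered. Relative to control, the column is the fraction of dynein retained over the fraction of Rab7 retained, or about 1/0.5 = 2. We would simulate twice the real motor count. Fitting the count to the movies would err the other way, since movement can fall without motor loss.

First, and most important, I need a trustworthy denominator. I will match samples by optical density at 600 nm against a bead standard curve, then blot a series of 0, 10, 20 and 30 mM, treated for 15 minutes at 22°C. I will quantify each protein separately within the linear range and confirm extraction with filipin. Labs disagree about retention, so our own values go into the model.

Second, I need arrangement. I will immunostain phagosomes about 2 µm across and trace confocal intensity around at least 20 per condition, blind. The mean should agree with the blot. A steady mean with a smaller standard deviation along each trace would suggest dispersal, within the limits of diffraction.

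Third, I need motile fraction, velocity and optical trap time above half-maximal load at matched stall forces. Fewer movers and briefer stalls at normal speed would indicate poor teamwork. Treating dynein-coated beads alongside will test for direct inhibition.

Fourth, cyclodextrin cannot tell me whether dispersal or Rab7 loss is responsible. I will disperse clusters with purified lipophosphoglycan, verify that cholesterol, Rab7 and dynein remain, and measure transport again.

If dynein per bead holds steady, I will tell the modelers to keep their motor count and explore reduced cooperation. Predictions for intact cells will need fresh measurements, because recruitment continues there.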